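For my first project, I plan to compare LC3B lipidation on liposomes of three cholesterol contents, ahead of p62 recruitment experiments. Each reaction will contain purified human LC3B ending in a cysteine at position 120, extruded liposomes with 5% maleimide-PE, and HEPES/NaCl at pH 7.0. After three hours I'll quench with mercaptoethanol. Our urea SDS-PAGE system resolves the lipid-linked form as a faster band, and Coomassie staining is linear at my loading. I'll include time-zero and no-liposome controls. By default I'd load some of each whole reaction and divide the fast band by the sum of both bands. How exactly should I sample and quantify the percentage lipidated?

The quantity required is the fraction of all LC3B that has become covalently attached to lipid. A whole-reaction sample contains both forms, so pipetting and loading errors cancel in the within-lane ratio. Flotation or pelleting would introduce recovery differences, because cholesterol changes liposome density, but neither is needed when the gel already separates product from starting material.

The next consideration is whether cholesterol could change the measurement without changing conjugation. It can alter noncovalent binding to membranes, but SDS releases adsorbed protein, which then runs in the slow band. It could affect aggregation or settling, but ordinary mixing before withdrawal gives a representative aliquot. The attached lipid is identical in all three conditions, so any small effect on Coomassie binding is shared, and staining is known to be linear at this loading.

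Side reactions could also upset a two-band calculation. However, human LC3B has no native cysteines, and maleimide strongly favours thiols at pH 7.0, so a single adduct is expected. Disulfide dimers return to the unmodified band in reducing sample buffer and are correctly counted as unlipidated. Excess mercaptoethanol consumes the remaining maleimide before detergent exposes the inner leaflet, preventing further coupling during preparation. The time-zero control checks that quench, while the no-liposome control would reveal a proteolytic fragment mimicking the fast band.

Cholesterol might change maleimide accessibility or reaction rate, but that is part of the effect being measured. The result describes yield at three hours, which is the relevant quantity for preparing liposomes for p62 recruitment.

The default method therefore carries little risk of a misleading comparison and can go ahead as planned. Each quenched reaction is mixed, and an equal aliquot is loaded in reducing sample buffer. After local background subtraction, percentage lipidated is 100 times the fast-band intensity divided by the sum of the fast and slow bands.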